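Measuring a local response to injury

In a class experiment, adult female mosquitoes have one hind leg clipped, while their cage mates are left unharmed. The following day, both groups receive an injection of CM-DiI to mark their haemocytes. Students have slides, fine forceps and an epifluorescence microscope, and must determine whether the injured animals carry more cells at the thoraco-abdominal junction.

Most people would begin by removing the abdomen and flattening its dorsal wall. Doing so breaks flight muscle fibres, which soak up CM-DiI and hide the very cells being sought. More haemocytes can be identified here if the body is left unopened. Chill each labelled mosquito, restrain it dorsal surface upwards without squeezing the thorax, and move the wings off the junction. Count promptly through the cuticle, using identical boundaries for injured and control animals. Dissect only once the count has been recorded.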